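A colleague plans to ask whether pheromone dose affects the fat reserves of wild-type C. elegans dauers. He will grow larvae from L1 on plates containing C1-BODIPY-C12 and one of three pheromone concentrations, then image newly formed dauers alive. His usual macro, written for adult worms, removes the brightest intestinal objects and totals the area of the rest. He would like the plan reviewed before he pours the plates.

The removal step needs to be justified before it is used. Suspecting bright puncta of being gut granules is reasonable in adults. However, in day 0 daf-2 dauers fed this dye from L1 at 25°C, the bright structures are predominantly lipid droplets. If his animals label similarly, the macro will erase part of the reserve he wants to measure.

That identity is unproven for pheromone-induced wild-type dauers, and being a dauer does not guarantee it, since genotype or protocol might matter. He should start by retaining the bright objects and add a glo-4 strain, which lacks gut granules. Both strains should be induced in parallel and imaged at the same dauer age with the same dye and settings. Persistence of the bright pattern in glo-4 means that granules contribute little, whereas its loss points to granules.

Early dye feeding is right, because dauers do not eat. I recommend proceeding with the filter switched off, and scoring the bright objects as droplets once the mutant shows that they persist.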